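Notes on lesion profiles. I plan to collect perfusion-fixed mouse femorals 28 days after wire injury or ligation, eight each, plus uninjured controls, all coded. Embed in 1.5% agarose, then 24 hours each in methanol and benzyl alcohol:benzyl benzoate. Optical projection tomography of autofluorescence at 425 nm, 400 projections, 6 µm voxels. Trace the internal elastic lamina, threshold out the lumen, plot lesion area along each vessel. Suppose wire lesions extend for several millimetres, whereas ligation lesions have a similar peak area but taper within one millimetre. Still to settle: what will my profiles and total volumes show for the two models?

Lesion area is the area inside the internal elastic lamina minus the lumen, and volume is that area summed along the vessel. Could the autofluorescence boundaries be offset from the true ones? An error of a voxel or two, 6–12 µm, could shift absolute areas, particularly at thin lesion edges, and dehydration will shrink the tissue somewhat. However, both models get the same processing and coded tracing, and their peak areas are similar, so they should be biased similarly. Neither effect could turn a lesion under a millimetre long into one spanning several millimetres, which is hundreds of slices. The uninjured controls will show the baseline.

Wire injury will therefore give a long, broad profile, while ligation will give a peak of similar height near the ligature that falls to baseline within about a millimetre. Controls should stay near zero. Total volume will be clearly larger after wire injury, roughly three- to sixfold depending on length and taper, even though the largest single cross-sections look much alike.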